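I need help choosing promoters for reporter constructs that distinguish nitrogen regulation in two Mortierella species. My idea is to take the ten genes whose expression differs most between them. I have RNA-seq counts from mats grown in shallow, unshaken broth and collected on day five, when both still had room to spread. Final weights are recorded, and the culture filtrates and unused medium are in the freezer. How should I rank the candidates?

A quick ranking could select promoters that merely report which culture ran short of nitrogen. Mats can keep expanding after free amino acids are exhausted, so spare room proves little. First deproteinize your filtrates and unused medium, measure their free amino acids, and divide each filtrate's concentration by the medium's. Rank genes only from cultures retaining about half or more, at similar levels in both species. That cutoff is provisional. If none qualify, assay a time course for each species and regrow, trying a harvest near 20% surface coverage.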